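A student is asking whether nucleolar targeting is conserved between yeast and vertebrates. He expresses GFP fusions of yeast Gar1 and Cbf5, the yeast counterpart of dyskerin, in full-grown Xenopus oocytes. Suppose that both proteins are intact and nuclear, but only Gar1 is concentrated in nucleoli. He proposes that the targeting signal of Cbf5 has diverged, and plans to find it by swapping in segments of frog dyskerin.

Question 1. Do these images support divergence?

They do not, because tagged dyskerin itself shows no detectable accumulation in oocyte nucleoli. Those nucleoli formed before injection, and their H/ACA cores probably release subunits too rarely to admit newcomers. Gar1 can join regardless, so its success says little about Cbf5. Even a complete swap to the frog sequence would be expected to fail.

Question 2. Which experiment should replace the swaps?

He should compare full-length Cbf5 with frog dyskerin in embryos, whose dividing cells continually assemble complexes. He should inject 100–500 pg at the one- or two-cell stage, use the lowest clearly visible dose, and include Gar1 as a control. After gastrulation, roughly a day later, he should divide nucleolar by nucleoplasmic signal, with background removed.

Question 3. When would swapping segments become informative?

It would be informative if frog dyskerin scored well above one in embryos while intact, nuclear Cbf5 stayed near or below one. Dyskerin's preference for embryos rests on slim evidence, so he should confirm it with his own construct.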